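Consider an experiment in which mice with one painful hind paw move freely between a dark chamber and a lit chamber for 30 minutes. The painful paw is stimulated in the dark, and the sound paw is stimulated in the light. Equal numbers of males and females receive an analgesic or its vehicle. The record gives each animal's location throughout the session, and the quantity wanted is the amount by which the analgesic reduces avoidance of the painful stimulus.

A quick average across sexes can make an effective drug look half as strong. To see why, write percent time in light as

L(t) = B + A(t)(1 − d) + noise,

where B is starting preference, A(t) is avoidance learned under vehicle, and d is the fraction the drug removes.

A session total blends B with A, so a learner and a nonlearner can score alike. We therefore calculate L in six five-minute bins and plot each mouse by sex and treatment. Cumulative curves would reuse early observations and be strongly autocorrelated.

Taking S = L(bin 6) − L(bin 1) cancels B. If A grows by G over that interval, the expected shift is G under vehicle and G(1 − d) under drug. Their difference is Gd.

This product gives the central result. When G is zero, the difference is zero for every possible d. If only males learn, pooling yields Gd/2, while simply splitting by sex suggests a male-specific drug.

Hence G must be established in each sex. Require vehicle animals to prefer the dark overall and climb toward the light, judging by mean S, its confidence interval and the number climbing. Display a failing sex's data and label its drug effect inconclusive. Also fit a repeated-measures mixed model of treatment × sex × bin. A sex-by-bin interaction warns against pooling, but its absence in small samples is weak reassurance. Pool only if both sexes pass and behave similarly.

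For a passing sex, estimate vehicle S minus drug S directly, with a confidence interval. Because sedation and sensory analgesia can both contribute to d, examine withdrawal thresholds and crossings, noting that crossings can track L.

Evidence for female failure is sparse, its cause is unknown, and it does not imply less pain. Pilot both sexes with sham and unstimulated controls, and set group sizes from the variability of S. Where G is near zero, consider stronger or more frequent stimulation or prior training confined to each chamber, then revalidate.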